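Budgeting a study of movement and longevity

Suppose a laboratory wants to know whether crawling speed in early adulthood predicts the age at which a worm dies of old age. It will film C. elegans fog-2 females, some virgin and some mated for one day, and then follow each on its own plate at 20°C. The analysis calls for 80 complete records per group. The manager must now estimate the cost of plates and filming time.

Only about 40–45% of such females may die of old age. Vulval rupture can claim over half of virgins, whereas wall desiccation is rare. Brief mating almost eliminates rupture but removes about half through internal hatching. A budget with only a few spares therefore falls far short.

Divide the required records by retention: 80 / 0.40 means filming 200 females per group, with failed matings budgeted separately. The resulting relationship applies only to animals escaping both events. Because experience varies between laboratories, verify retention with a pilot lasting until every animal dies.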